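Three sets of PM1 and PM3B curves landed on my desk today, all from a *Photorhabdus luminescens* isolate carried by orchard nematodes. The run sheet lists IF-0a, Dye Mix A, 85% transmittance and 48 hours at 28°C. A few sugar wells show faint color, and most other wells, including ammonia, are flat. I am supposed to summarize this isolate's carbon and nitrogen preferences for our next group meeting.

I can't call this a narrow diet yet. IF-0a reportedly inhibits *Photorhabdus*, which could flatten whole plates. The ammonia well tells me little, since tested strains can't use inorganic nitrogen anyway. Hunting for a missing vitamin would leave the fluid untested.

I'll prepare ammonium-free M9 (12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂, pH 6.8) with 1× dye. Because the evidence is slim, I'll check it against IF-0a, holding cells and dye constant and giving each both mannose and Casamino Acids. Stronger color in M9 would put the blame on the original fluid.

For the repeat in M9, PM1 needs 0.05% Casamino Acids, while PM3B needs only 20 mM D-mannose. I'll adjust two-day LB colonies to 85% transmittance, dilute another 1:100, and dispense 100 µL per well. Triplicates will be read every 15 minutes for 48 hours, with glutamate as my nitrogen check. I'll report respiration wherever replicates consistently beat the negative control. Until then, today's negatives remain unresolved.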